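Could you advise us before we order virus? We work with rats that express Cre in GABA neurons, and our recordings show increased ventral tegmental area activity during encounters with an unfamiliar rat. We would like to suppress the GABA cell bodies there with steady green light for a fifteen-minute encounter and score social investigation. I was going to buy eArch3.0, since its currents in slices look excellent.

Make eNpHR3.0 your first candidate. In the corresponding cells of awake mice, it can sustain inhibition for thirty minutes, while Arch's effect can dwindle within one, risking a misleading null. Neither slice currents nor short pulses establish endurance. The mouse evidence is slim, other groups' findings vary, and rats need their own validation. Record pilot animals under about 10 mW for all fifteen minutes. Express firing as a percentage of firing during unlit encounters, resolving seconds initially and minutes later. Proceed if suppression finishes about as deep as it started.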